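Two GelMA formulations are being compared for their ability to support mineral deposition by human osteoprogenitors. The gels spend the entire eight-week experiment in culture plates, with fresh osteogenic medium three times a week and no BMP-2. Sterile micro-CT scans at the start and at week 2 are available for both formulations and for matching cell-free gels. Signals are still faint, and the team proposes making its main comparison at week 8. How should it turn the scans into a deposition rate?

Begin with a mass balance: the change in mineral equals deposition minus removal. In gels implanted under mouse skin without an osteoinductive factor, removal can win, erasing the signal after about five weeks and making early measurement necessary. These gels remain in culture throughout. They encounter no host tissue, and regular feeding keeps supplying calcium and phosphate, so accumulation is expected and the week 8 comparison is appropriate.

Next, connect the balance to the images. A hydroxyapatite phantom converts attenuation to mineral density. With one threshold for all scans, mineral content is mineralized volume multiplied by mean mineral density. The average deposition rate over the experiment is therefore (content at week 8 − starting content) / 8, expressed as mass per week.

Finally, some mineral can precipitate without cells. Calculate the same rate for the cell-free gels of each formulation and subtract it from the rate for the corresponding cell-laden gels. Compare the corrected rates across independent cultures, and confirm the deposits with a calcium assay or stained sections.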